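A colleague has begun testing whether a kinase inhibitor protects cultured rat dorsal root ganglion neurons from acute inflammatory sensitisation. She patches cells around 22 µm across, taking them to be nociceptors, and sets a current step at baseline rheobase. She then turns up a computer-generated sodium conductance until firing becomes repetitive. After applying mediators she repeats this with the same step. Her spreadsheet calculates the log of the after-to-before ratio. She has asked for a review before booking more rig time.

The most consequential choice is cell size. Small neurons are already close to repetitive firing, and mediators bring small and larger cells to a similar endpoint. An effective inhibitor could therefore look useless in her cells. She should record transiently spiking, convertible neurons above 30 µm, where the absolute shift can be several times greater, and analyse small cells separately. An inhibitor whose target is exclusive to small neurons would instead require more cells or another readout.

Her fixed step also needs replacing, because it may become suprathreshold. In each condition she should reset to −65 mV, find rheobase within 50 pA using two-second steps, and recheck it as she raises the conductance. The minimum giving more than three spikes at rheobase, divided by capacitance, is g*.

Finally, g* is zero when mediators alone cause repetitive firing, so logarithms would discard strongly sensitised cells. She should compare before-minus-during differences between treatments, accounting for baseline.

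The size effect rests on few recordings, and a vehicle pilot should confirm it in her cultures.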